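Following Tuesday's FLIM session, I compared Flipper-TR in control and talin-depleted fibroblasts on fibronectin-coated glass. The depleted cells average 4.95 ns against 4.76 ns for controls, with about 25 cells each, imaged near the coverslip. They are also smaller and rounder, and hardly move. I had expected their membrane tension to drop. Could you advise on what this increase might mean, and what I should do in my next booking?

My best bet is that you are sampling more unattached membrane in the depleted cells, so I wouldn't call it higher tension yet. I would consider these explanations, in this order:

- Membrane adhered to glass reads roughly 0.25 ns lower than free membrane. Small, round cells have proportionally more free membrane curving up through the optical section, which could explain much of your 0.19 ns.
- Losing adhesion can change lipid composition and trafficking, which also shifts the lifetime.
- In flat controls, a section near the glass includes both plasma membranes and any labelled organelles between them. Organelles have shorter lifetimes and could pull the control average down.
- Tension may really be higher. Rounded, stationary cells needn't have slack membranes, especially if they are contractile or blebbing.

Before your booking, reanalyse Tuesday's images with tight membrane masks, separating the outer 2 µm from the centre, and plot lifetime against spread area. If the gap shrinks in the centres, or both groups follow one trend, spreading may explain the difference.

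In the session, image both groups near the glass and about 3 µm higher, alternating dishes at matched times after staining. Compare free membrane between groups, and check the top-bottom difference in your own cells. Also add controls held to a similar size on small fibronectin micropatterns, or on dilute fibronectin if you have none. If they also reach about 4.95 ns, reduced spreading is sufficient. Finish with a hyperosmotic shock to confirm that lifetime falls in both groups.

Repeat across three independent depletions, since one session is a single replicate. If the difference holds, Laurdan can check lipid order, while tether pulling gives an independent mechanical measurement.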